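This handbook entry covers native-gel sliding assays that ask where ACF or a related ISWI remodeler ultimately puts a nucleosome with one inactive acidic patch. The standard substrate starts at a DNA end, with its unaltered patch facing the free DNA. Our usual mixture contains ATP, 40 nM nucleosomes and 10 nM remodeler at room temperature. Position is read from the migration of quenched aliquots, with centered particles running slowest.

Nucleosomes outnumber remodeler in this mixture, so particles bound for the far end can remain centered long enough to look finished. Moving on may take overnight to days.

1. **Collect samples through 90 hours**, because early plateaus mislead. Use 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours.
2. **Run 100 nM enzyme in parallel** to expose the destination sooner. Add 15- and 30-second points.
3. Keep symmetric wild-type and no-ATP controls throughout to show true centering and spontaneous changes.
4. Record centered, end and free DNA lane fractions, since remodeling can also release DNA.
5. Give stalled aliquots fresh ATP or enzyme separately, because exhaustion imitates completion.
6. Require late samples several-fold apart to match each other and the excess-enzyme reaction, since short intervals hide drift. Otherwise, report direction alone.
7. Locate products by histone-DNA cross-linking, because both ends migrate alike.

This schedule rests on qualitative evidence with Drosophila ACF. Shorten it if a pilot shows that your conditions are faster.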